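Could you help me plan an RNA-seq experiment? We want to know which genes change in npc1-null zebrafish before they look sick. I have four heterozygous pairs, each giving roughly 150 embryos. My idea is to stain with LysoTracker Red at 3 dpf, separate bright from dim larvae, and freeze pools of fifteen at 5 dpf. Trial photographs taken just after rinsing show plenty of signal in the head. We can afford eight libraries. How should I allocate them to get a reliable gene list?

Use one mutant pool and one sibling pool from each pair, and include clutch in the statistical model. The larger influence on your gene list, though, will be when you separate the fish.

At the moment you took those photographs, mutants would have been just slightly brighter than everyone else. Sorting then puts siblings into the mutant pools. If half a pool is siblings, a true fourfold increase appears as about two and a half fold at best, and subtler changes may vanish. Deeper sequencing cannot undo that. Select instead for dye that persists after normal larvae have cleared it.

1. On day 3, rinse each clutch twice in egg water, and carry a dish of known wild types through every step.
2. Apply 1 µM LysoTracker Red DND-99 for one hour in darkness, followed by three rinses.
3. **Rest the larvae in clean egg water for two hours before choosing any.** Keep them dark at 28.5°C, and offset the clutches' start times so that their waits are equal.
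4. Immobilize small batches with 0.16 mg/ml tricaine and find the two olfactory placodes ahead of the eyes.
5. Begin only when the wild-type placodes have dimmed, allowing fresh water and extra time if needed.
6. Put larvae with strong remaining fluorescence in the mutant dish and faded larvae in the sibling dish. Expect 35 to 40 positives per clutch, and suspect incomplete clearance if there are many more.
7. Rinse both groups, raise them identically and freeze them on day 5.

This sort has not been widely validated, so rehearse on a spare clutch. Score at one, two and three hours and genotype every fish, then choose the time that gives a clean bright group while leaving few mutants behind. Describe your controls as siblings, since they will include heterozygotes. There is also little evidence on whether staining affects development, which is a good reason to use stained clutchmates as the comparison.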